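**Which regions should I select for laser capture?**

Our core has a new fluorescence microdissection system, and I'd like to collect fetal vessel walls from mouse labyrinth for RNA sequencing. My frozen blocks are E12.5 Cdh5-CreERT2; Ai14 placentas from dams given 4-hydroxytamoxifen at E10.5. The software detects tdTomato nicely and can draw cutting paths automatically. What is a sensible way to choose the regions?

People normally cut along the fluorescence, but that would put trophoblast RNA in your vessel sample. With this induction, maternal channels are bordered by labeled sinusoidal giant cells and labeled syncytiotrophoblast I. Syncytiotrophoblast II is negative, while most fetal endothelial cells and some 70% of hematopoietic progenitors are positive. An intensity threshold cannot reliably sort those red populations.

I would start with confocal guide sections stained for both MCT1 (layer I) and MCT4 (layer II). Look for the reporter-free MCT4 band with red on either side. This arrangement hasn't been widely verified, so confirm it in your blocks.

On the collection slides, use a rapid, RNA-compatible Endomucin or CD34 stain, and **draw the cutting paths from that stain**. Avoid luminal cells and large giant-cell nuclei.

Finally, test a pilot capture for trophoblast transcripts before sequencing everything. These layers can be thinner than the laser cut, so expect some carryover and describe the material as enriched for fetal vessels.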